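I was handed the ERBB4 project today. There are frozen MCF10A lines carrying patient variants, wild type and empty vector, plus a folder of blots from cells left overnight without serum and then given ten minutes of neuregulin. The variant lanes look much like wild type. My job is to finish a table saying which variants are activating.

What do those blots tell me? The receptors respond to ligand, but an activating variant could give that same picture. I'll mark the rows undetermined.

We would test growth over days without EGF, so that is when I should measure phosphorylation. Perhaps long deprivation favours cells that rely on ERBB4, though that is unproven.

I need early vials and an expression check, since wild-type expression can fade with passage. I also need S303F as a known activator. If it fails to rise above wild type, I can't interpret any negative.

I'll seed thinly, then wash the following day into medium lacking EGF but retaining 10% serum and everything else. Half of each line's wells get 50 ng/mL neuregulin-1β continuously, and all share one feeding schedule. Eight days later I'll blot, record total receptor, and divide each phospho/total ratio by its wild-type counterpart. Parallel 96-well plates, at 2,000 cells per well, will give day 8/day 0 viability relative to wild type.

Consistently higher phosphorylation earns "activating". Anything still negative goes into IL3-deprived Ba/F3 cells.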